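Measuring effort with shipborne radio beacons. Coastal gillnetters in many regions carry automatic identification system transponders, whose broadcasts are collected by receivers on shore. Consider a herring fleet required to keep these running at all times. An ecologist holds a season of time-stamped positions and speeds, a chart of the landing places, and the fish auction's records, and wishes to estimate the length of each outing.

Test every break in reception for a concealed harbour visit. Subtract from its length the time needed to steam in and back out. If enough remains for a stop, and the vessel was last inbound and next outbound, divide the track. Calibrate distance, speed and gap limits for each harbour on known outings, and seek a matching auction sale. Place arrival and departure using travel time to the berth.

Compulsory broadcasting does not guarantee harbour records, so outlines alone join or mistime outings, and marking breaks leaves them undivided. Measure how often this happens locally.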